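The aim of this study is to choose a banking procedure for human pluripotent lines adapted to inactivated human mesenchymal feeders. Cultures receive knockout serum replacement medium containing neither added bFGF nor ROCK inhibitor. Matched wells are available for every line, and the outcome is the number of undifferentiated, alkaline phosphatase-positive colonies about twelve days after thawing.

The primary contrast will be Accutase single cells against collagenase clumps, within each line. We expect single cells to yield more colonies in this system, so defaulting to clumps could waste material. Both arms will recover in triplicate on mesenchymal feeders without bFGF, which would suppress single-cell recovery and distort the contrast.

Yield will equal mean colony count divided by the fraction of a harvested well seeded per recovery well. Percentage survival will not decide the choice, because numerous poorly surviving cells can still found more colonies. Prior evidence is sparse, so no fold gain is assumed.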